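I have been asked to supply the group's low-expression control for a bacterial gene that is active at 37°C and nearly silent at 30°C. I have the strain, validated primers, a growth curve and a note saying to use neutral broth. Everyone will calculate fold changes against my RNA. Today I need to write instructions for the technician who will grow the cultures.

My first instinct is to check the incubator and pH, then request any sterile tube. But that probably means plastic, which can lift Rhodococcus equi vapA transcript many tens of times even at 30°C. I don't know whether our gene does likewise, but if so, everyone's fold changes would shrink.

I will write "glass" for every vessel, starting with the overnight culture. Sticking to one brand wouldn't protect us, since the effect changes between lots. If we need disposables, I will run several per lot beside glass at 30°C and keep only lots indistinguishable from it.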